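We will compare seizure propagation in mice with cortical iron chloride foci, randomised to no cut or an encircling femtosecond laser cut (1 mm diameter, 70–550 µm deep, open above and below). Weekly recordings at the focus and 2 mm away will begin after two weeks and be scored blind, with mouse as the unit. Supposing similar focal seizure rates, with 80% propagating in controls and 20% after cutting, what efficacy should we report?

Your approach descends from subpial transection in human cortex, which relies on seizures spreading through horizontal fibres while blood supply and output run mainly vertically. Mouse cortex shares that arrangement, although it is only about a millimetre thick. Your cut leaves the surface and deep routes open, which may explain the remaining propagation, but that is part of the treatment's real performance.

I did consider whether severed vessels could leave the enclosed cortex too ischaemic to drive spread. That would require substantial, lasting loss of perfusion. The cut spares the pial network and runs parallel to the penetrating vessels, so damage should mostly involve capillaries at the wall, with two weeks for recovery. Similar focal seizure rates also argue against a failing focus. Comparable focal amplitudes and durations would strengthen that argument, and any vascular contribution would affect the explanation more than the measured efficacy.

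You should report a 75% relative reduction in the proportion of seizures propagating to 2 mm, from 80% to 20%. That is an absolute reduction of 60 percentage points and a risk ratio of 0.25, with confidence intervals calculated at the mouse level. Describe it as reduced spread, with focal seizure frequency essentially unchanged.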